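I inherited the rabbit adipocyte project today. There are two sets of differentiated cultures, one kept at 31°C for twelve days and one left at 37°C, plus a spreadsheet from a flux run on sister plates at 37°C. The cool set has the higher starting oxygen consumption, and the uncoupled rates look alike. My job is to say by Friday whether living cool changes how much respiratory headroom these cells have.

Subtracting basal from maximal would suggest lost headroom, but those cells were measured six degrees above their home temperature. Mouse adipocytes handled that way can keep their high basal rate while their greater maximum goes unseen. I can't assume rabbits match, so I'll test it.

I'll book runs at 31°C and 37°C with both sets in each, remove the rotenone/antimycin background, and scale to DNA. If the cool set's FCCP rate pulls ahead only at 31°C, the spreadsheet missed added capacity. Until then, I can vouch only for the basal difference.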